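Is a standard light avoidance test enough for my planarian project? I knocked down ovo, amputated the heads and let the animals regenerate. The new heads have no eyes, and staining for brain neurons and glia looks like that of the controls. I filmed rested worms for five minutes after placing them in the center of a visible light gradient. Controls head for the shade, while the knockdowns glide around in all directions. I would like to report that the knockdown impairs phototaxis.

Yes, your assay answers that question. Testing rested planarians becomes misleading when they have lost glia but kept their eyes and neurons. Such animals may look almost normal until they have spent about 20 minutes being shaken under direct light. Yours have normal glial staining and no eyes, and their defect is plain at rest, so that treatment would add little.

Analyze the videos you have. Record every worm's position once a minute, giving darker positions higher scores, and include the animals that never find the shade. Compare each group's mean with the center of the arena using one-sample t-tests, leaving out time zero and applying a Bonferroni correction. Then compare knockdowns with controls directly, allowing for batches and repeated observations of each worm. That direct comparison carries your claim, since a nonsignificant difference from the center does not establish a defect.

Add speed and heading from the same recordings. Normal speed with scattered headings would support the straightforward reading that these worms can move but cannot orient to your light.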